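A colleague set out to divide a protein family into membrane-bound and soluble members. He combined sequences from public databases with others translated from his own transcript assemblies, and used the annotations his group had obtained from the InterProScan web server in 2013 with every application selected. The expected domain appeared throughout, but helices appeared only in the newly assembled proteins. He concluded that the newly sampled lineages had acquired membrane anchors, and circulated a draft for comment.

The conclusion is premature, because the helices track where the sequences came from. The server of that period could return domains yet withhold transmembrane predictions when a query matched UniProt exactly. Licensing was the reported reason, and probably such queries received stored results lacking the licensed predictors. Novel sequences escaped the omission, which could create this entire pattern. Selecting every application offers no protection.

He should relabel the database negatives as undetermined and put all the original sequences through standalone TMHMM and SignalP. His domain assignments can stay. If he must use InterProScan, he should disable precalculated lookup or submit copies with one conservative substitution outside the termini, hydrophobic regions and catalytic motifs. Renaming the sequences will not work.

How often the omission occurs is unknown, so he should test his server with a known UniProt membrane protein, both unchanged and altered. Helices in the altered copy alone confirm it. Finally, he should distinguish signal peptides from anchors and reserve "predicted soluble" for complete sequences that were actually tested.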